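Normal gene delivery might suggest that a filtered baculovirus concentrate is unharmed. Yet this laboratory carrier can lose much of its ability to deliver protein, probably because filtration tears its envelope and frees the cargo. A durable component cannot vouch for a fragile one that went through the same handling.

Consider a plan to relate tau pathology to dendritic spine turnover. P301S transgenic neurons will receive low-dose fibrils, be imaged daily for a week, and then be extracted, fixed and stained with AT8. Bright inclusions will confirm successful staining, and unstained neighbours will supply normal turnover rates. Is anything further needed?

The quality check rests on the most resistant material present, so it will pass even if processing removes everything less secure. Inclusions are the counterpart of the delivered genes, and soluble phospho-tau that of the spilled cargo. The supposedly normal rates may therefore come partly from affected neurons, obscuring any change in turnover.

Extraction can remove widespread AT8 staining induced by seeding. Because laboratories report differing results, first compare seeded and unseeded P301S cultures fixed in 4% paraformaldehyde before permeabilisation. Where AT8 separates them, classify imaged neurons without extraction and count diffuse or punctate early pathology separately. Where both are strongly stained, use MC1, pFTAA or extraction and leave that class out. Whichever applies, measure turnover in unseeded P301S cultures too, and check that inclusion-negative neighbours match them.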